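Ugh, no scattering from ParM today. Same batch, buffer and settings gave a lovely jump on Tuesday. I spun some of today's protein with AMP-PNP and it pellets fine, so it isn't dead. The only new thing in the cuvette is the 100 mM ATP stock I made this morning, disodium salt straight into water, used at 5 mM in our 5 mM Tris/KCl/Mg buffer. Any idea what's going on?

Your new ATP is very likely acidifying the reaction. Disodium ATP in water sits around pH 3, and at 5 mM it will overwhelm 5 mM Tris. That also fits the protein pelleting happily with AMP-PNP.

To check, make up buffer plus 5 mM of today's ATP and spot it on pH paper. Then bring the stock to pH 7 with NaOH or KOH, adding it gradually on ice. Expect to need roughly 1.5 to 2 equivalents. Recheck the concentration at 259 nm (extinction coefficient 15,400 per molar per cm) and freeze aliquots. Use fresh protein for the repeat, and consider raising the buffer to 25 to 30 mM Tris.

If the pH turns out fine, check the magnesium, since 5 mM ATP chelates most of a 1 to 2 mM supply, and try 1 mM ATP with Mg in excess. Adding AMP-PNP or Tuesday's ATP to a fresh cuvette will settle the rest: a jump means you should remake today's stock, while a flat trace points to the instrument.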